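Dear colleague,

A colony resistant to two drugs is the customary proof that two fungal cells, each carrying one resistance, have fused. But certain mutants fuse normally under the microscope and still give few colonies, probably because the fused cells then stall or die.

Chemists mapping where a sugar touches a protein by magnetic resonance can be similarly misled. A key contact may vanish because its spectral line smears out, probably as the sugar binds and lets go. Each method overlooks real events that fail a second requirement. Now consider your proposal.

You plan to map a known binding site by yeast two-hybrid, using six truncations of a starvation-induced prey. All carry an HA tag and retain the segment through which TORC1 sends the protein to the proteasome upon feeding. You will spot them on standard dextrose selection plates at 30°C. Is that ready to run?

Your colonies also need more than the event you care about, so their absence is ambiguous. Each fragment must last, just as the fused cell must grow and the line stay sharp. On that food, binding fragments will probably be destroyed, and you could assign the site to the wrong region.

Those researchers need another observation, but you can change the agar. Add 75 µM MG-132 to inhibit the proteasome, with 0.5% DMSO and 0.003% SDS for uptake. Don't start with rapamycin, since doses permitting colonies may also permit degradation. Pour drug-free counterparts and score on day three. The recipe has had little testing, so immunoblot any negative fragment to confirm that it accumulated.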